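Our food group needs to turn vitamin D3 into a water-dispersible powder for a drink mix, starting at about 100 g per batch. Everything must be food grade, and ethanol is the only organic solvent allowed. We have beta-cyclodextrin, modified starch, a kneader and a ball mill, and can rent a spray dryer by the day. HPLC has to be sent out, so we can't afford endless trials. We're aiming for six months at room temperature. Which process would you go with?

I'd spray-dry an emulsion with the modified starch, provided it's an emulsifying OSA grade. It disperses better than beta-cyclodextrin complexes and avoids milling damage.

Dissolve 0.25 g D3 and 0.5 g mixed tocopherols in 10 g MCT oil. Homogenise into 70 g starch and 20 g sucrose in 200 mL water, aiming for droplets around a micrometre or smaller. Borrow a high-shear mixer if necessary. Dry at about 160 °C inlet and 75 to 80 °C outlet, rehearsing without vitamin first.

Pack in nitrogen-flushed foil. Assay initially, after a month at 40 °C, and at three and six months at room temperature, then set your overage.

If you can't homogenise, knead with beta-cyclodextrin and aqueous ethanol and vacuum-dry, checking local cyclodextrin limits for drinks.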